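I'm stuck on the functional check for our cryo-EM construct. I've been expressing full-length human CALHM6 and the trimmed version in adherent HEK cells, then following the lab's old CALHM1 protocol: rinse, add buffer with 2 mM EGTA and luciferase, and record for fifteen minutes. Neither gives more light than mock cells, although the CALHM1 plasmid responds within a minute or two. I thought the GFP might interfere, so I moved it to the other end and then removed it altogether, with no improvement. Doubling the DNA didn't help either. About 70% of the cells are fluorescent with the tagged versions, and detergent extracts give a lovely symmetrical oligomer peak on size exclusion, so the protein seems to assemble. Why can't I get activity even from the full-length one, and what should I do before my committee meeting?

The CALHM1 protocol is the likeliest problem. Even well-expressed CALHM6 gives no detectable ATP release on brief calcium removal, probably because it stays largely intracellular until recruited to the surface. Neither total fluorescence nor a good size exclusion peak shows surface delivery. It may also get there but not open, since its trigger is unknown. Your CALHM1 control shows that ATP detection works, so I'd stop changing tags and DNA amounts.

First, image the tagged constructs by confocal with a membrane marker such as wheat germ agglutinin. Then confirm by surface biotinylation, using about 0.5 mg/ml sulfo-NHS-SS-biotin for 30 minutes on ice, followed by a glycine quench, streptavidin pulldown and blot. Include CALHM1, transferrin receptor as a surface control and GAPDH to reveal leaky cells. Use poly-lysine plates so the cells survive the washes. A negative needs the imaging to agree, because small extracellular loops can label poorly.

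For ATP release, use mouse macrophages, where activation and cell contact recruit CALHM6. Let ATP accumulate for three hours in normal calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to limit breakdown, then assay the supernatant, checking LDH for lysis. Compare wild-type cells with Calhm6 knockouts transduced with each construct or empty vector, each with inhibitor-only controls. Human CALHM6 may not rescue, so pilot full length first. Don't expect these stimuli to work in HEK cells.

If your protein is on the HEK surface, try whole-cell patch clamp with steps from about -80 to +80 mV, with and without calcium. The fallback is oocyte recording with a collaborator, suppressing endogenous Cx38 with antisense and including mouse CALHM6, which conducts there, whereas human may be silent. Liposome flux with purified protein bypasses trafficking, but is a longer project and still needs the channel to open.

For the committee, bring the localisation, the ATP traces with CALHM1, and a comparison of both constructs by size exclusion and thermal stability. You can get the latter in a day or two by heating extracts for ten minutes at 30 to 70 °C, spinning and following the GFP peak. Say that the trimmed protein assembles like full length, while preserved function remains untested, and propose the macrophage rescue, which will take weeks. Keep making grids meanwhile.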